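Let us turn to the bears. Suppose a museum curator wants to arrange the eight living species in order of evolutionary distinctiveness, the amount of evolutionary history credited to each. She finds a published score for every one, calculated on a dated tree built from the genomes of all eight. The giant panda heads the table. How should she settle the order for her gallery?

The usual move is to sort the column, which can mislead when species missing from the tree have been given imputed scores. Those run high or low according to how they were filled in. Labs disagree about the errors, so with such a table you would check by recalculating on complete dated trees. But remember where her numbers came from. There are eight bears, and all eight genomes are in the tree. Every score therefore comes from branch lengths. She should sort the column, note any near ties, and arrange her gallery.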